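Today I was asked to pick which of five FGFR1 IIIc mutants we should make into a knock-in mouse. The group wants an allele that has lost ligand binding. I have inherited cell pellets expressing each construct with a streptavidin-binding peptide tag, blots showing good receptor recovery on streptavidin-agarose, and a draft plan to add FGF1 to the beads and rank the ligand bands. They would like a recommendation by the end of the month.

The choice depends on recognizing a true zero, so I need to know what would give a band without a working receptor. The resin could, because FGF1 can stick strongly to streptavidin-agarose. Our best null might then look partly active, and I would discard it.

I'll change the ligand to FGF2. Its greater basicity makes me expect more sticking, but charge is a poor predictor here, and FGF2 can give receptor-dependent recovery.

Each captured receptor gets 5 µg for an hour at 4°C, as does a matching volume of empty beads. I'll wash with lysis buffer containing 0.3% Nonidet P-40, follow with PBS, elute in Laemmli buffer and probe for both proteins. My score will be the ligand signal minus the empty-bead signal, all divided by captured receptor.

The evidence for this recipe is slim, so I won't rank anything until my empty lane is far fainter than wild type. I'll also describe the winner as defective in FGF2 binding, since other ligands remain untested.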